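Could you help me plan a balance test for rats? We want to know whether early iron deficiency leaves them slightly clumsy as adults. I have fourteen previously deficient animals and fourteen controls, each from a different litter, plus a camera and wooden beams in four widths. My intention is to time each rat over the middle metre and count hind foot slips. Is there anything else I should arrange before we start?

Arrange the camera to show the belly and hind feet, because you need to know how each rat gets across. A clumsy animal may hug the beam and pull itself over in an ordinary time, perhaps with fewer opportunities to slip.

1. Pilot the widths with controls to ensure they run from easy to hard. Train for two days, then record three trials per width, starting with the broadest.
2. Have someone unaware of diet label each trial as walked (belly raised, paws on top), crawled (belly dragged or sides gripped) or failed (fell, jumped or needed rescue).
3. Make the fraction of all attempts walked a primary outcome. Compare the numbers of rats walking at least two of three trials by Fisher's exact test, at 0.0125 per width. Keep all four widths, since only the intermediate or narrowest ones may separate the groups.
4. Summarise times and slips within each style.
5. Check weight and strength as explanations, and follow up with ladder gait.

The evidence for this masking comes from one mouse line, and other labs' findings vary. See whether it applies to your rats by comparing crawl and walk times at the same width.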